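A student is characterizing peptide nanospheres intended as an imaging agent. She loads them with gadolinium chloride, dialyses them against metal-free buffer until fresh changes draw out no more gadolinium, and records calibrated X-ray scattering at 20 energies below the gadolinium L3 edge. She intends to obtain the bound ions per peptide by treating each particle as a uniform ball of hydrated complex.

**When would her model mislead?**

It can overcount severely when particles sit in excess lanthanide salt and accumulate some, since it assigns every ion to peptide. A separate salt phase is then needed.

**Does that apply here?**

No. Exhaustive dialysis removed the unbound salt, so the remaining gadolinium is bound.

**How should she proceed?**

She should keep her uniform spheres of peptide·Gdₓ and water, extract the nonresonant, cross and resonant curves, and fit all three together with realistic densities. The fitted x is her binding ratio.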